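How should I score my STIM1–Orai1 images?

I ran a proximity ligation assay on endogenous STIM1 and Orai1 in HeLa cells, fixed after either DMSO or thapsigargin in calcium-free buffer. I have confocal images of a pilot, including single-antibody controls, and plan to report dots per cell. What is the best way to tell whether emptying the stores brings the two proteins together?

Measure spot area and integrated intensity as well as count. Store depletion clusters these proteins, and spots can enlarge without multiplying, so a flat count need not mean unchanged association. Labs differ on whether counts rise, for untested reasons, so check in your cells.

Set one threshold from your single-antibody controls and run Fiji's Analyze Particles without watershed splitting. For each cell, divide total positive area by count to get mean spot area. Before the main experiment, choose whichever measure most reproducibly separates thapsigargin from DMSO across repeated pilots as your primary readout.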